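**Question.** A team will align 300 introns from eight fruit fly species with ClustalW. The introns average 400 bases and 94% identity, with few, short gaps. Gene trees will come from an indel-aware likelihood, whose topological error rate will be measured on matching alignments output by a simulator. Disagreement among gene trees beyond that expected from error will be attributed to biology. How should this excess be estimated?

**Model answer.** The error baseline skips a processing step that the real data undergo. Whenever that happens, mistakes from the omitted step are counted as part of the phenomenon.

The omitted step is ClustalW, which joins unrelated bases into columns that the indel model wrongly treats as homologous. The baseline will be too low, inflating the apparent contribution of lineage sorting or hybridization.

Even at 94% identity, alignment error can cost the model all of its topological advantage, leaving gaps as missing slightly ahead. A surviving advantage on scores that include branch lengths is no help in counting conflicting topologies.

The team should default to gaps as missing and rebuild the baseline. They should strip the simulated gaps, realign with their own ClustalW settings, and check that identity and gap content then match the introns. The excess should be measured against disagreement among trees inferred identically from these realigned families.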